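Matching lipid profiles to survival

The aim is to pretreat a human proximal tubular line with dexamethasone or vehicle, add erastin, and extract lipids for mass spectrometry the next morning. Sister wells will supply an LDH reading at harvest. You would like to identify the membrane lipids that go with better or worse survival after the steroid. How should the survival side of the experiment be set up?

Each LDH value records the death accumulated up to harvest, so the harvest time determines which comparison your lipids are paired with. In at least one human proximal tubular line, dexamethasone-pretreated cultures have more death than vehicle cultures after 16 h of erastin and less after 24 h. A morning reading alone could lead you to label a lipid profile as sensitive when it belongs to the group that is better off eight hours later. A late reading alone would hide the sensitization.

1. From one plating, prepare wells for two harvests. Give 1 µM dexamethasone or matched vehicle for 16 h, keeping this pretreatment identical throughout.
2. Add 5 µM erastin. For each harvest, include wells without erastin and wells with erastin plus 1 µM ferrostatin-1. Test 50 µM deferoxamine separately, and call the death ferroptosis only if both rescue.
3. Measure death at 16 h and 24 h, taking lipids from sister wells each time. This pair of readings matters most. Shift them if necessary so that the first catches the start of killing and the second catches extensive death in vehicle-pretreated wells.
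4. Calculate percentage release as 100 × released LDH / total LDH after lysis. Subtract the vehicle value from the steroid value at the same harvest.
5. Run three independent platings.
6. If the difference changes sign, report the harvests separately. Otherwise, add one harvest, earlier if you saw only protection and later in any other case, and describe the window you covered.

Do not use the lipid profiles to infer survival. Altered membrane lipids might underlie the late protection, although iron storage by ferritin is the likelier explanation. Ferritin cannot identify the phase either, because it is already elevated during sensitization.

Book two harvests, and pair each lipid profile with the death measured at its own hour.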